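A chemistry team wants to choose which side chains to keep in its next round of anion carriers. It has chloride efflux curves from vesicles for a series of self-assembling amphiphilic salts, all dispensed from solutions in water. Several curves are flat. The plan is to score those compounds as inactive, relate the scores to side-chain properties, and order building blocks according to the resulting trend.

Let d be the added dose and f the fraction reaching the membrane in working form. If half the chloride escapes when fd = K, then the measured EC50 = K/f. Because f may depend on stock solvent, a flat curve could reflect poor delivery, and the team could discard a useful side chain.

Before fitting trends, therefore, remeasure the series, especially the negatives, from 5 mM neat DMSO stocks against matched blanks. The algebra supplies no mechanism, and evidence is uneven: water can hide electrode activity, whereas 95:5 water/ethanol can equal DMSO in pH-gradient measurements. Compare solvents at equal dose on one vesicle batch, and attach stock solvent and concentration to each score.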